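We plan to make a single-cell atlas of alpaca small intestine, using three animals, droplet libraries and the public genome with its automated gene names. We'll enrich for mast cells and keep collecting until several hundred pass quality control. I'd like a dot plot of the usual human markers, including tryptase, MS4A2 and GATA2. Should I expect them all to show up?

Losing mast cells during dissociation is the common fear, but your collection target takes care of that.

What remains is that you're requesting genes by names that software assigned. These are mostly right, but an occasional gene is left unnamed or given an unrelated symbol, and then looks unexpressed. So expect most of your markers, with possible gaps that could be mistaken for camelid biology. In the horse reference EquCab3.0, tryptase appears to sit under RET. I don't know that alpaca has any such error, and it needn't involve that symbol.

If a marker is missing, define the cluster with the others and rank its genes by fold change. Inspect well-known names that make no sense in a mast cell, as well as unnamed loci. Translate those candidates and align them with the missing human protein. For tryptase, look for a close match of about 275 residues with the catalytic histidine, aspartate and serine intact. Plot any match under both its probable identity and its annotated name.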